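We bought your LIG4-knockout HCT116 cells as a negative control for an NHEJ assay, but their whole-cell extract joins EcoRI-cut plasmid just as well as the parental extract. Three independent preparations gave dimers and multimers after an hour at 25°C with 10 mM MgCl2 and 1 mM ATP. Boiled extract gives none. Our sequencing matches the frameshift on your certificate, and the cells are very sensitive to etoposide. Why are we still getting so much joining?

The joining is most likely coming from DNA ligase III (LIG3), with perhaps some ligase I. Whole-cell extracts can mainly report LIG3 even though LIG4 repairs most double-strand breaks in living cells. EcoRI overhangs anneal to leave two nicks that can be sealed without LIG4, and 10 mM magnesium favors this route. Your sequencing and etoposide results both support a true knockout, while the boiled control only shows that the activity is heat sensitive.

LIG3 may not dominate in every cell line or buffer, so check by immunodepleting it from the knockout extract. Joining should fall relative to a mock depletion and return with purified LIG3.

To make the assay report LIG4, I'd titrate magnesium through 0.5, 1, 2 and 10 mM with both extracts, keeping ATP at 1 mM and remembering that it binds magnesium. Classical NHEJ usually dominates at the low end. Start with about 10 to 20 ng of DNA and 20 to 40 µg of extract, omit any PEG, and sample at 15, 30, 60 and 120 minutes, since a plateau can hide differences. Yields will be lower, so use SYBR Gold or labeled substrate.

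Alongside, preincubate parental extract with a DNA-PK inhibitor such as NU7441 at 1 to 2 µM. I'd expect little effect in your current buffer. You have the right conditions when parental joining is inhibitor sensitive and the knockout gives little product. Rescue with purified LIG4/XRCC4 would confirm it.

If neither extract joins at low magnesium, check the parental preparation for Ku, DNA-PKcs and LIG4. If background persists, try blunt ends, or use a cellular reporter specific for precise blunt-end joining, which depends strongly on LIG4.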